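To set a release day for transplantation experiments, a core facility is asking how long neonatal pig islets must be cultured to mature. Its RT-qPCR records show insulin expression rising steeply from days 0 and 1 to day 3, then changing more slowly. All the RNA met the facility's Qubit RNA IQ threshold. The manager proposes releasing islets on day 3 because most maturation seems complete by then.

Question 1. How can such a curve arise?

Answer. RNase-rich acinar cells largely vanish by day 3, so better-preserved RNA can imitate maturation. Presume days 0 and 1 degraded, with RNA integrity numbers (RIN) near 2 to 3.

Question 2. Does passing IQ exclude that?

Answer. No. Although evidence is scant, IQ can pass fragmented RNA that amplifies badly, so it needs validating against electrophoresis.

Question 3. How should the release day be chosen?

Answer. Measure RIN on stored aliquots, redraw the curve using comparable samples, preferably scoring 7 or higher, and decide from those.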